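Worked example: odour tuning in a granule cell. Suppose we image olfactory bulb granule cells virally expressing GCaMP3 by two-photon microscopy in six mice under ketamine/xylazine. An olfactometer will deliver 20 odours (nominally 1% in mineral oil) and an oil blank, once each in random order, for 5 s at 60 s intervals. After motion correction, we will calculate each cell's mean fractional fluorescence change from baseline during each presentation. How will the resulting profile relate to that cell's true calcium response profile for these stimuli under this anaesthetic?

We start at the vial. A 1% dilution gives different vapour concentrations for different odours, but our target is the response to these particular stimuli, so that is no error. Some odour could linger in the tubing or leave the receptors adapted. However, 55 s of clearance after a 5 s pulse should remove most carry-over, and the calcium signal normally decays well within that time.

Next the odour is inhaled and drives the circuit. With only one presentation, could we be recording a chance fluctuation instead of a preference? For that to dominate, variation between trials would have to rival the differences between odours. Under ketamine/xylazine, breathing is fairly regular, active sniffing and shifts in attention are absent, and granule cells have little spontaneous activity. As a rough illustration, a response of 40% might come back as 30% or 50%, while an ineffective odour stays near zero. That can swap two similar odours in rank, but will rarely exchange a strong one with an ineffective one. Random order also keeps slow anaesthetic drift from consistently favouring particular odours.

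Finally, calcium becomes fluorescence and then a mean. Five seconds typically supplies tens of frames, so frame noise of roughly 5–10% falls to around 2%, given a sound baseline. GCaMP3 under-reports the smallest calcium rises, surrounding neuropil can add a little signal, and our window leaves out anything after odour offset. These effects matter mostly for marginal responses and should preserve the main peaks during the stimulus. We also aren't trying to infer spike counts.

We should therefore get a reasonable, somewhat noisy approximation of the cell's true calcium response profile under this anaesthetic, with its preferred odours and overall shape preserved. We shouldn't read much into small differences in rank or values close to the blank, but single presentations should capture the tuning of a clearly responsive cell.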